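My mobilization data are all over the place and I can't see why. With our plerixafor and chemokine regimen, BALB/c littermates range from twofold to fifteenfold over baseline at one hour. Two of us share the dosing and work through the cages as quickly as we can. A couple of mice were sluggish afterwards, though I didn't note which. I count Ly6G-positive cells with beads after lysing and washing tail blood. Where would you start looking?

I'd start with each mouse's actual dosing and bleeding times. Chemokine-driven neutrophilia can rise and fall within an hour, while plerixafor acts more slowly. Since injecting is quicker than bleeding, rushing through cages can put mice at quite different points on that curve. Stagger them by three to five minutes, fix any gap between drugs, and time each bleed individually.

Delivery is next, since leaks or misplaced injections produce low responders. Dose by weight and have one person give all injections of a given drug. The sluggish mice may have had excessive or unusually rapid exposure, and poor tail perfusion could also distort their counts. If your chemokine is intravenous CXCL1, give it 20 minutes after plerixafor, as simultaneous dosing can be lethal. That may not hold in every lab, so check the schedule in a few closely watched mice. Record signs by mouse, and stop and call the vet if sluggishness recurs or breathing changes.

Washing also loses cells unpredictably, which beads added afterwards cannot correct. Stain 20 µl of EDTA blood, lyse, add well-mixed beads and acquire without washing. Warm mice consistently and avoid squeezing the tail.

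Before repeating, plot absolute counts by operator, cage and order, checking baselines separately, since a stressed mouse's high baseline shrinks its fold change. A trend with order suggests timing, while an operator difference suggests delivery. Then process one sample in triplicate to test the counting. If scatter persists, run a small time course with separate mice at 15, 30, 60 and 120 minutes to find a steadier window.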